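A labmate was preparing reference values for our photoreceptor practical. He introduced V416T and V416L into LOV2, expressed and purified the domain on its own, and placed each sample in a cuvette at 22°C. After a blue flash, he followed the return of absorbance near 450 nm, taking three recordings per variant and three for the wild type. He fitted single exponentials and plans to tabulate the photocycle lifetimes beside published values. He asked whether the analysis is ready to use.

His approach is appropriate. These substitutions call for extra care when LOV2 cages an enzyme, because they can raise dark activity and may change the enzyme's deactivation much less than the domain's recovery. Reports on that problem are mixed, and anyone building a fusion should check it with matched lit and unlit samples.

Here, however, the protein is the domain alone, and the quantity wanted is its own photocycle lifetime. There is no enzyme to escape the cage and no irreversible product to accumulate. Absorbance directly follows the flavin's return to its dark state, so a leak screen or recombination model would add nothing.

He should fit A(t) = A∞ − ΔA·exp(−t/τ), where A∞ is the recovered absorbance and ΔA is the initial bleach, and report τ with its spread across recordings. The usual checks are enough: the residuals should show no trend, the trace should return to its starting level, and the measuring beam should be too weak to reactivate the sample. He can then compare his table with values published for similar buffer and temperature.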